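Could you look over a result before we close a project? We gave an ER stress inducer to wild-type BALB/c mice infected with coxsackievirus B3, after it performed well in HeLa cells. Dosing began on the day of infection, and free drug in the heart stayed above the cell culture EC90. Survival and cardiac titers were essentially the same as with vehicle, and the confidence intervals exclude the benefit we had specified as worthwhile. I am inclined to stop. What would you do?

I would stop too. A host-directed compound can fail misleadingly when the animals lack a pathway it needs, as can happen in interferon receptor knockouts. In that setting, I would compare its activity in knockout and wild-type macrophages before deciding. Your mice are wild-type BALB/c, so their interferon receptors are intact and that comparison would not explain your result.

Finish with the standard analysis.

1. Plot Kaplan-Meier curves, run the log-rank test, and give the hazard ratio with its confidence interval.
2. Report the difference in mean log10 cardiac titer, also with its interval, beside the effect you specified in advance.
3. Include the heart concentrations, dosing schedule and tolerability records, so that readers can see the compound had a fair test.
4. Record a no-go for this regimen in coxsackievirus infection.

The usual reasons to doubt a negative result are low exposure, late treatment and imprecise estimates, and you have addressed all three. Activity in HeLa cells often fails to carry over to animals and does not outweigh this evidence.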